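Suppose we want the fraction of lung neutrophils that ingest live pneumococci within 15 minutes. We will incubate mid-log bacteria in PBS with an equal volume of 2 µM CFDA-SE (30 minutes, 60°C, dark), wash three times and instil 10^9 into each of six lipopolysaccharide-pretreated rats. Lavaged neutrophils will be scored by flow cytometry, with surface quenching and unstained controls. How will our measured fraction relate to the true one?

The labelling temperature is 60°C, and 30 minutes at that heat is essentially a heat-killing procedure for pneumococci. These organisms form no spores and are usually labelled at 37°C, so virtually the whole inoculum will be dead before instillation.

That matters because heating denatures surface proteins, inactivates pneumolysin and can disturb the capsule, all of which influence complement deposition and the neutrophil response. Killed bacteria may well be ingested more readily. However, heat may also inactivate the esterases that make CFDA-SE fluorescent, leaving dim bacteria and causing real uptake to be missed. Surface quenching and unstained controls correct neither problem.

The measured fraction will therefore describe detectable uptake of heat-killed pneumococci, and it cannot be converted into the fraction for live ones. Even the direction of the error is uncertain. Label at 37°C instead, compare colony counts with those of a mock-labelled sample, and confirm that the bacteria are bright before instilling them.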